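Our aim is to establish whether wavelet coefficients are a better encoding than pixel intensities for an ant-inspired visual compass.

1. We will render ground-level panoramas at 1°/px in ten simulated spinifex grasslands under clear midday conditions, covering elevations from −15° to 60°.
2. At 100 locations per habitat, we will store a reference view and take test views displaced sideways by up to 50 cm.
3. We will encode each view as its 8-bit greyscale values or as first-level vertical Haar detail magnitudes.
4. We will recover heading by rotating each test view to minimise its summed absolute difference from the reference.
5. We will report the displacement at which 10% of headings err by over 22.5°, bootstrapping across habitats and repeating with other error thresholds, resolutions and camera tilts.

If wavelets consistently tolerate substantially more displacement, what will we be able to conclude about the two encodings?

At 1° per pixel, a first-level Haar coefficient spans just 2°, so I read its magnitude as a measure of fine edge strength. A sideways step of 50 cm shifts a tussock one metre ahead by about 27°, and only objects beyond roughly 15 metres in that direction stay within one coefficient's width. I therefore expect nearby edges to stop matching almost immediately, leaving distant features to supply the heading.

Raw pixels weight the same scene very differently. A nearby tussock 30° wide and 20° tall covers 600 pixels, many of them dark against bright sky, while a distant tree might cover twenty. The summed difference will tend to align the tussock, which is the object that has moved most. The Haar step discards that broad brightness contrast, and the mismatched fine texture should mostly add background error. So I have to ask whether pixels would still lose if the sky were not bright. Much of that tussock's pull comes from its contrast with the background, which can be reduced without giving up intensities as the encoding. The Haar filter already sends smooth sky to about zero, while the greyscale condition must carry it at full midday brightness. Even a large win could therefore reflect sky handling alone. Consistency across habitats and settings would not settle this, since they all share the same clear sky.

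The direct test is cheap in a simulation. I would take the sky mask from the renderer, zero those pixels in every reference and test view, and retain the remaining intensities, checking that the vegetation is dark enough for this to reduce skyline contrast. I would then repeat the planned comparisons against that baseline. If the gap closes, removing the sky is enough to deliver the gain. Until then, I would conclude only that wavelets beat unadjusted greyscale in these scenes, and would not call them the better encoding.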